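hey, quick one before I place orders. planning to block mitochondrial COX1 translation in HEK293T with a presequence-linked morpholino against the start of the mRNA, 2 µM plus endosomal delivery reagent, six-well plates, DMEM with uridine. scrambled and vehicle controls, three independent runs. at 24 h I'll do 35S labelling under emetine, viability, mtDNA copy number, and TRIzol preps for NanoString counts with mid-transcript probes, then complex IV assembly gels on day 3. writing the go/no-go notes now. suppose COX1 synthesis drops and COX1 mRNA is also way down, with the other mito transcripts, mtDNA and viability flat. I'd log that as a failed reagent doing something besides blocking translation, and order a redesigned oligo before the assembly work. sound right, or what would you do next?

NanoString counts recovered RNA that can hybridise to its probes, while sulfur labelling reports new protein, which depends on both the amount of message and its use. Neither measurement at 24 hours reveals which fell first.

The morpholino could hide its target by occupying a probe site, but mid-transcript probes make that unlikely for an oligo directed at the start. The attached peptide might drag bound RNA out of the aqueous TRIzol phase, although denaturation and the much larger RNA weigh against this, and such a loss would itself imply target binding. General toxicity, mitochondrial genome depletion and impaired transcription fit poorly with the flat controls. In particular, COX1 is cut from a polycistronic precursor, so reduced transcription should also lower its neighbours. Selective loss points to an event after transcription.

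The weak assumption is that a pure translation blocker must leave its message intact. Morpholinos do not recruit RNase H, but excluding ribosomes or protective proteins can expose an mRNA to the mitochondrion's own decay machinery. A working reagent could therefore produce exactly this result, although findings on whether impaired translation lowers COX1 mRNA are mixed across labs. An inert reagent would leave COX1 synthesis unchanged, and a nonspecific one would probably disturb other mitochondrial products, which the same labelling gel will show. Interference with processing of the transcript's end remains possible, but that would still be action on COX1, and a redesigned oligo against the same region could easily behave identically. Either route deprives complex IV assembly of new COX1.

The main risk, with fairly high confidence, is discarding a useful reagent. The note should read "selective COX1 knockdown with reduced mRNA, mechanism unresolved", and the day 3 assembly gels should proceed with the existing oligo. The one worthwhile addition is an early time course of labelling and RNA counts, at roughly 2, 4 and 8 hours. Synthesis falling before the message would support blockade followed by decay, whereas a simultaneous fall would leave the mechanism open without invalidating the assembly work.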